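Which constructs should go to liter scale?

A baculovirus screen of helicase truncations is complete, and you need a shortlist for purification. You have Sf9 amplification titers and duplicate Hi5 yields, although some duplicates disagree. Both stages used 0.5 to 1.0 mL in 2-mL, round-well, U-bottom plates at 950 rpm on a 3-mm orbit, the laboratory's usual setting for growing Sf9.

Rule out settling before ranking anything. At 950 rpm, Hi5 and infection-swollen Sf9 can sink even though healthy Sf9 grow well, so a good construct may look poor. In fresh cultures of both, count the upper liquid just after stopping, then resuspend and recount. If counts rise, repeat both amplification and expression at 1,200 rpm, because repeating expression alone carries uneven virus stocks forward. Recheck suspension there, as this speed reflects one laboratory's experience. No established correction can rescue the old yields, so shortlist from the new ones, using flask controls as a reference.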